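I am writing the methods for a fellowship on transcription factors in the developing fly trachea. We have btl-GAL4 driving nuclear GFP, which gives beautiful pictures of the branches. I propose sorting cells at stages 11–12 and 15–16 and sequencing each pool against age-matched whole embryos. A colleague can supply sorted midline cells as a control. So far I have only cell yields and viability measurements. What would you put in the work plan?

Make the choice of label your first milestone, and budget for replacing btl. The enhancer's activity reaches amnioserosa, lateral ectoderm and endoderm as well as trachea and midline. Branches stand out in pictures, but a cytometer cannot recognise them. Your colleague's control would therefore leave transcription factors from three other tissues looking tracheal.

With a direct btl reporter, plan on only about twofold trachealess enrichment. Whether the GAL4 version sorts equally broadly is uncertain, so check it as follows.

Photograph entire embryos at high gain in both age windows, recording every green tissue. Next, sort small samples at several brightness thresholds. Run qPCR against whole embryos for trachealess, single-minded, markers of the other green tissues, and an unlabelled tissue's marker, such as twist if mesoderm is dark.

Residual twist calls for trying tighter gates. If other tissues' markers climb alongside trachealess, switch enhancers or demand a second label that shares only trachea with the first, then repeat the validation. Should neither work, promise a profile of reporter-positive cells, with staining to locate each candidate factor.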